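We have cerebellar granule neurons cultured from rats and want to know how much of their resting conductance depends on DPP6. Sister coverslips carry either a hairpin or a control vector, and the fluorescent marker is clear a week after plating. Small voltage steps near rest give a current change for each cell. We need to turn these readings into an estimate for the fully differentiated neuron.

At age t, write control conductance, ΔI/ΔV, as B(t) + D(t), where D depends on DPP6. Removing a fraction f of D leaves B(t) + (1 − f)D(t). Subtracting same-day groups gives fD(t). Background cancels, but if D or f is still rising, the difference stays too small, even after capacitance normalisation.

We must therefore record on the plateau. Limited evidence suggests days 14–18 for mice, so rats need their own check. Pilot both groups near days 10, 14 and 18, extending if necessary. Fix the window where controls fire repetitively and resting potential, input resistance and the group difference have levelled off.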